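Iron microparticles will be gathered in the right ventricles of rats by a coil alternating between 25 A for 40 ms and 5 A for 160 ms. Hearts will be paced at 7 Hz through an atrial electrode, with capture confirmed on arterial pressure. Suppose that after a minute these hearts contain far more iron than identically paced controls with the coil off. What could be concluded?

Model answer. Magnetic distortion of the ECG is no obstacle, because capture is read from pressure.

The pull never falls to zero, which matters whenever a loose body has to withdraw and hit its target repeatedly. When particles are themselves the pacemaker, such a baseline nearly abolishes capture, probably by pinning them to the wall. That failure, however, requires the beats to depend on particle impacts. Here an electrode triggers them, and the particles need only stay put.

The ordinary reading therefore stands, and the waveform needs no change. Given equal doses and matched tissue handling, the applied field increases the amount of iron held in a heart beating at 7 Hz, over the minute tested.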